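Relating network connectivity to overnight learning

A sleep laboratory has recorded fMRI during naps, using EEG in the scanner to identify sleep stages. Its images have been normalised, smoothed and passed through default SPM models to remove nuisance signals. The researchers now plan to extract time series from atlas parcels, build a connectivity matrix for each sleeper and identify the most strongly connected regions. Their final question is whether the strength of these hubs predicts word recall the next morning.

Verify every parcel's coverage before building any matrix. EEG equipment can darken cortex enough for SPM's default mask to discard it. A parcel may then be missing or represented by a fragment, distorting its connections, the hub ranking and the prediction of recall.

Overlay the individual masks and their intersection on the anatomy, calculate the fraction of each parcel retained, and compare gaps with the mean functional images and cable path. Where excluded tissue retains signal, compute each sleeper's smoothed mean M and the average of those means, G. Multiply every smoothed volume by G/M, protecting against near-zero values, then refit and recheck. Darkening common to everyone will persist, so remaining gaps may require a lower intensity threshold with an explicit brain mask.

Rescaling has limited supporting evidence. It can readmit voxels, but it cannot improve their temporal signal-to-noise ratio, and noisy parcels may still appear weakly connected. Regress connectivity on regional attenuation, 1 − M/G, to look for residual influence before relating hubs to recall. Report parcels without usable signal as not assessable.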